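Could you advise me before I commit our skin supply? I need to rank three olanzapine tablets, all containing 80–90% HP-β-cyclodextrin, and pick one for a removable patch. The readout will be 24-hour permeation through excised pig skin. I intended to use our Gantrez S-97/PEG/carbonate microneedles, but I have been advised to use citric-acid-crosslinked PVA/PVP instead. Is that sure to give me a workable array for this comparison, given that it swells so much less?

Yes, for these tablets, this skin and this duration. PVA/PVP stays intact and delivers at least as much olanzapine, despite swelling about one-fifth as much in buffer. Your Gantrez needles would pass their dry checks and then leave tips in the skin, so you would be picking a winner on an array you couldn't keep. The reason for the breakage is unsettled, but the benefit of switching doesn't depend on it.

Prepare the casting solution in water with 15% PVA (85–124 kDa, 87–89% hydrolyzed), 10% PVP (58 kDa) and 1.5% citric acid, all by weight. After drying the arrays, heat them at 130 °C for three hours. Confirm insertion as usual, then compare cumulative delivery from the three tablets.

Should you later change excipients or extend wear, run about five arrays with the new tablet and five with glucose, in skin over 37 °C buffer for the full period. Remove them alike and inspect for lost tips and fragments under magnification. For now, go ahead and rank all three on PVA/PVP.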